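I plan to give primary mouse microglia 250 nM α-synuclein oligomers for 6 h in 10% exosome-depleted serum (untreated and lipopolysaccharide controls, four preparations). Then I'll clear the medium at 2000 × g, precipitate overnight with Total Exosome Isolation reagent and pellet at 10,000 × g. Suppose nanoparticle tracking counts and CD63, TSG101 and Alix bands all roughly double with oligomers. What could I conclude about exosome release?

Let's start with what lands in the pellet. Roughly, a million microglia might release 10⁸ to 10⁹ vesicles in six hours, and depleted serum can contribute as many precipitable particles or more. That background is shared, though, so it would shrink a fold change.

Could we be counting α-synuclein? As monomer, 250 nM is about 3.6 µg/ml. Oligomers of 10 to 20 nm fall below tracking detection, although 1% clumping into 100 nm particles would add roughly 5 × 10⁷ per ml. That could nudge the counts, but it supplies no CD63, TSG101 or Alix.

We should also consider ruptured cells spilling internal vesicles. If each yielded roughly a thousand, matching baseline release would take about 10% or more of the cells lysing. This brief, low dose should activate microglia with little killing, and the 2000 × g spin removes corpses and large debris. Lysis is therefore unlikely to explain a doubling, and LDH in saved medium would readily check it.

With equal cell numbers and equal fractions of each pellet loaded, we can conclude that oligomers roughly double the net release of small vesicles bearing exosome markers. That supports increased exosome release, although these markers alone don't establish an endosomal origin.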